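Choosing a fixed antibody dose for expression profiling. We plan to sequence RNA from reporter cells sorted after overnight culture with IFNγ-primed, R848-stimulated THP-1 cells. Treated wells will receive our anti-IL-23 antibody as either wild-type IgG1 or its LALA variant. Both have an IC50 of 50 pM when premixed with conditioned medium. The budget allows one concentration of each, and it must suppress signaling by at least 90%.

1. Assume co-culture IC50s near 50 pM for wild type and 500 pM for LALA. Continuously secreted cytokine appears harder to neutralize than premixed cytokine, and only wild type compensates by anchoring to the producers' CD64.
2. Multiply by nine for 90% inhibition, assuming a Hill slope of one. This gives 0.45 and 4.5 nM. Using 0.45 nM for both could leave half the signal in LALA wells.
3. Titrate both in co-culture before sequencing, because the evidence is narrow and LALA could shift 5-20-fold.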